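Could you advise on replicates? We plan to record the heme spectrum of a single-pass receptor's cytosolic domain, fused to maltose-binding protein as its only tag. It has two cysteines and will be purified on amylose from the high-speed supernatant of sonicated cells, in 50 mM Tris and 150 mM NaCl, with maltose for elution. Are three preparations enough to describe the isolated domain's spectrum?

People often worry that a polyhistidine tag will bind the heme, but you have none.

What made me pause is that all three preparations share one recipe. An abundant supporting ingredient can change a protein's behaviour, and replicates then repeat the error. The concentrated ammonium sulfate that preserves the protease inhibitor PAI-1, for instance, also makes it look resistant to copper.

With receptor fragments, the suspect is detergent. Dodecyl maltoside can leave heme with one cysteine ligand where Triton X-100 preserves two. For that to happen, though, the protein must meet detergent, and yours goes from the soluble fraction to the cuvette in ordinary buffered saline.

So go ahead with three preparations from independent cultures, all in that buffer. Scan each against its elution buffer, compare peak positions and band shapes, and report the spectrum as that of the isolated domain.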